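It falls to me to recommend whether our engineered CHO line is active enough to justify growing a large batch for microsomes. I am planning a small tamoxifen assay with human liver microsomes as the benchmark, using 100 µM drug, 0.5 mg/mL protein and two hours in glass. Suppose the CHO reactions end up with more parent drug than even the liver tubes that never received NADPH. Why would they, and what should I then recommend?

That outcome would be no reason to abandon the line. Liver microsomes lose something like half their tamoxifen with no cofactor present, as does buffer, while CHO microsomes lose far less. An active CHO reaction can therefore finish above the liver control, and subtracting would give me negative turnover. Reversing the loan is no better, since a CHO control could supply the whole of my liver benchmark.

Nobody knows why the preparations differ. The drug might stick to glassware and tips, an idea that has not been tested, or it might drop out of solution. I can plan without settling that.

First, I will set up replicate CHO and liver incubations, each with and without NADPH and alike in every other respect, plus a blank lacking microsomes. People already work this way, though I cannot point to a head-to-head test against a common control.

Second, I will work out each preparation's percent depletion as 100 × (its parent without NADPH − its parent with NADPH) / parent added. Anything within replicate scatter is unresolved. The loss still occurs, so measured concentrations go in my report beside the nominal dose.

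Third, if background or scatter is comparable to depletion, I will quantify metabolites with authentic standards and deduct whatever appears in that preparation's control. Those sums are minimums, and I will check product recovery in both materials before comparing them.

Fourth, if anyone wants a single control for later runs, I will incubate both preparations in triplicate without NADPH, with our exact conditions, sampling and extraction. I will read initial and final parent against the same dose put straight into extraction solvent. That tells me whether losses differ, but not why. Sharing requires both the gap and the scatter to be small against the depletion we care about.

If pressed for an early answer with only the liver control and no metabolite data, I will give the drug recovered and no CHO turnover figure. I will make the scale-up recommendation once the CHO reactions have their own control.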